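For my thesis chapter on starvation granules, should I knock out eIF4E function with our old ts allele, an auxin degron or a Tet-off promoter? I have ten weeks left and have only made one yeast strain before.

Use the ts allele, because building and validating a strain could take half your ten weeks. This week, confirm that it fails to grow at 37°C and that its parent still makes starvation granules after 10 minutes in prewarmed 37°C medium. Keep the shift short, since an hour at 37°C can itself suppress them. Then compare both strains at 25°C and 37°C, with and without glucose, and verify translation shutoff by polysomes or methionine incorporation. If the fed mutant keeps translating, try an hour at 33°C and recheck.

The auxin degron is better if heat spoils the parental control. Decide by week two, and request an existing strain or tag CDC33 in a TIR1 background with someone experienced. Start with 0.5 mM auxin for 30 to 60 minutes and check depletion by western.

I'd skip Tet-off, since depletion takes hours and slow growth could confound the result.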